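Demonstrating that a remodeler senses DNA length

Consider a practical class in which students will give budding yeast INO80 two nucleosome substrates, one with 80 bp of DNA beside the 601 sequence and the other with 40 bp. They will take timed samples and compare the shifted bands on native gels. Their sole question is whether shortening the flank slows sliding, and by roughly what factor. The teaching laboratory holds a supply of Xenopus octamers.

The usual approach is to assemble both substrates with Xenopus histones, and its flaw is that these make yeast INO80 look slow. With an 80 bp flank at 10°C, sliding is roughly fifty times slower than on yeast nucleosomes, and the structural response to ADP/BeFx goes unseen. Work on the enzyme's absolute speed or its response to nucleotide therefore calls for yeast H2A, H2B and H3.

This class, however, needs only the ratio between two flank lengths. Shortening the flank from 80 to 40 bp slows INO80 about a hundredfold with either source of histones. New octamers would add preparation work and lead the students to the same conclusion.

Assemble both substrates from the existing Xenopus supply. Use 40 nM enzyme and 10 nM nucleosomes, hold temperature and ATP the same for both, and include controls without ATP. Follow the short-flank reaction for much longer so that its rise can be measured. Then have the students divide the 80 bp rate by the 40 bp rate and report that factor.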